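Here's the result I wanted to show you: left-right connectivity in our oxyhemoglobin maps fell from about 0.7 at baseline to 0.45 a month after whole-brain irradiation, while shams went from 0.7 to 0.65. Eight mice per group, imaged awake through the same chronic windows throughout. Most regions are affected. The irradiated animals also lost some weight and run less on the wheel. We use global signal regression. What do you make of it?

It looks like a real treatment effect, but I wouldn't call it neural disconnection yet. Oxyhemoglobin correlations also depend on vessels, behavior and noise, and a drop across most regions suggests a general cause. I'd consider these, in order:

- Irradiation may have degraded the windows, or the bone or dura beneath. Implanted acrylic and dental cement windows can lose clarity over a radiation course, though this may not apply to glass or low doses. Noisier signals pull correlations toward zero, and neither shams nor baselines control for this. Compare vessel sharpness, raw reflectance and noise with each animal's baseline, and mask degraded areas blind to group.
- Radiation may have weakened neurovascular coupling. Compare fluctuation amplitudes, repeat the analysis with total hemoglobin, and measure responses to whisker stimulation. A blunted response to 5% CO2 through a clear window would support a vascular problem.
- The irradiated mice may behave differently during imaging. Running and arousal changes drive strongly bilateral signals, so less movement alone can lower correlations. Compare equal durations of quiet wakefulness, excluding running and about 10 seconds afterward, and match pupil size if you have video.
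- Global signal regression may be distorting the difference if the global signal itself changed. Rerun without it and compare global variance between groups. An effect that survives both ways is more convincing.

Start with the windows, behavior matching and regression check, since they may need no new experiments. Test the group by time interaction with mouse as the unit, and plot each animal's drop against its weight loss and running. Check the teeth too, because head irradiation can damage incisors around this time, and softened food helps.

If the effect holds, the deciding experiment is a neural readout, ideally widefield GCaMP with hemodynamic correction, or bilateral field potentials in a few mice per group. GCaMP would share any window artifact, so irradiate first, implant afterward, and replace the baseline with shams matched for animal and window age. Preserved neural correlation would point to the vessels or optics, while a parallel fall would support network disruption. For now, I'd report it as reduced interhemispheric hemodynamic connectivity, with window quality as a possible confound.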